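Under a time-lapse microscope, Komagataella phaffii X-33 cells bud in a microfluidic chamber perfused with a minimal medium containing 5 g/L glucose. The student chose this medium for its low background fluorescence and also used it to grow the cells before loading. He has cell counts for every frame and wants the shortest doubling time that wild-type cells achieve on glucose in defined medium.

Add L-histidine to both the loading culture and the perfusion medium whenever you time X-33, and image Y-11430 (CBS7435) for a wild-type value.

1. The cells already divide in the chamber, so why supplement them?

Division proves only that they make some histidine. X-33 has the defective C557G form of His4, which permits slow growth without it. The existing movies may therefore be timing histidine production and overestimating the shortest doubling time.

2. How can the student tell that he has added enough?

He should perfuse replicate chambers with 0, 40 and 80 mg/L, fit ln(cell count) against time during exponential growth, and divide ln(2) by each slope to get doubling times. If 80 mg/L is no faster than 40, the lower dose suffices. Otherwise, he doubles again. The penalty in such chambers is uncertain, and the unsupplemented ones will reveal it.

3. Why obtain another strain when the supplier calls this one wild type?

X-33 descends from the mutagenized GS115 and keeps upwards of 70 additional mutations and an altered wall. Histidine corrects neither, whereas Y-11430 predates the mutagenesis.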